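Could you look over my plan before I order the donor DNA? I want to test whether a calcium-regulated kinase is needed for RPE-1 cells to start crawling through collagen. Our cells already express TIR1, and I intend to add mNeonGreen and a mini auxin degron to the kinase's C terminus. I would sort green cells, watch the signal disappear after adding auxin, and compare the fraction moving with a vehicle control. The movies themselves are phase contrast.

Leave out mNeonGreen and order a linker, the minimal degron and HA. A fluorescent fusion can weaken the kinase enough that vehicle-treated cells already crawl poorly, hiding the auxin effect despite complete depletion. Your movies do not need it. Sort on transient fluorescent Cas9, genotype the clones, and follow depletion by HA immunoblot. Small tags can hurt too, so track parent and clone in collagen, with and without auxin, in three biological replicates. Trust the auxin comparison once the vehicle-treated clone matches the parent and auxin leaves the parent unaffected.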